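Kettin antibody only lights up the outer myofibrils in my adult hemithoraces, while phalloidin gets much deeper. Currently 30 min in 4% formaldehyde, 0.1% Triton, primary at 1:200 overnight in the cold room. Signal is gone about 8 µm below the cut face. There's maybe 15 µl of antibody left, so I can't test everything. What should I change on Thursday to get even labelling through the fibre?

My best bet is that the antibody isn't getting into the densely packed flight muscle, so I'd permeabilise harder and incubate longer and warmer. Phalloidin is far smaller than an IgG and gets through where antibodies stall. Kettin is also abundant, so the outer Z-discs can soak up the antibody before it travels further.

For Thursday, I'd do this:

- Fix for 15 minutes in 4% methanol-free formaldehyde in relaxing buffer, since less crosslinking leaves the tissue more open. If you bisect after fixing, allow 20 minutes and remove the head and abdomen first.
- Permeabilise the halves in 0.5% Triton for two hours at room temperature, including 5% normal serum for the last hour. Keep 0.3% Triton in everything afterwards.
- Keep the primary at 1:200, but give it about 48 hours at room temperature with gentle agitation and 0.02% azide. Four or five hemithoraces in 200 µl will cost just 1 µl.
- Wash for two hours with several changes, then give the secondary at least overnight at room temperature, because it has the same diffusion problem.

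Run a second, otherwise identical tube at 1:50 in 100 µl, bringing your total to 3 µl. If only that tube labels evenly, antibody supply was limiting. Save both diluted primaries for reuse.

Before then, if you have a spare stained specimen, put it back in fresh secondary overnight. Deeper signal would mean that the secondary was the bottleneck, and a labelled Fab fragment should help. When comparing stacks, use kettin intensity relative to phalloidin, which roughly allows for optical dimming with depth.

If the core stays dark, switch to 10 to 15 µm longitudinal cryosections of fixed, sucrose-protected thoraces. These put nearly everything within the distance your antibody already reaches and need only about 50 µl of diluted primary per slide.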